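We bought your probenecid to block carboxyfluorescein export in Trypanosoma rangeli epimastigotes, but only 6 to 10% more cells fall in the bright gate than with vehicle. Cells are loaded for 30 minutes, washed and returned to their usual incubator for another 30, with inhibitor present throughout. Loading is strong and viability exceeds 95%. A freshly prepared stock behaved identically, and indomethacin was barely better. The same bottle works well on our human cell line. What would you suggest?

My best bet is that the vehicle cells export too little dye in their usual incubator for probenecid to make much difference, so try the assay at 37 °C. Epimastigotes are usually kept near 27 °C, where both inhibitors can look weak in the related T. cruzi despite working at 37 °C. T. rangeli may differ, so run both temperatures. Your human line and fresh stock make a reagent problem unlikely.

First, reanalyse your existing files using the median fluorescence of live single cells. With strong loading, cells can lose much of their dye and still fall in the bright gate, hiding a real effect. Check that the peak is on scale too.

Next, split one culture between 27 and 37 °C for both loading and efflux, with vehicle or 7.5 mM probenecid throughout. Wash cold, read time-zero samples to catch loading differences, and keep some vehicle cells on ice. Use prewarmed medium or buffer containing glucose, since export needs energy. Read at 30 minutes against the matching vehicle, checking viability in every condition. If 37 °C harms the cells, test 30 to 32 °C.

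If the vehicle cells stay bright at 30 minutes, follow the 27 °C arm to 60, 120 and 180 minutes and adopt the time when they have lost at least half their signal. If they barely dim, try five- to tenfold less dye, since heavy loading can saturate export.

If they dim well but probenecid barely slows the loss, the parasite's transporter may be less sensitive than the human one. Titrate around 7.5 mM probenecid or 600 µM indomethacin, since lower doses may do little and 900 µM indomethacin can be toxic. Use serum-free buffer, because albumin binds both. Check the pH after addition, as it affects both the cells and the fluorescence. Similar dye loss on ice would instead point to leakage or surface dye washing off.

Should export be temperature dependent but still resistant, titrate MK-571 up to 200 µM, watching viability, alongside an energy-depleted control pretreated for an hour with 40 mM azide plus 2-deoxyglucose in glucose-free buffer. Retention only after energy depletion would suggest an active transporter that these inhibitors block poorly, and you could still measure its activity against the ice control.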